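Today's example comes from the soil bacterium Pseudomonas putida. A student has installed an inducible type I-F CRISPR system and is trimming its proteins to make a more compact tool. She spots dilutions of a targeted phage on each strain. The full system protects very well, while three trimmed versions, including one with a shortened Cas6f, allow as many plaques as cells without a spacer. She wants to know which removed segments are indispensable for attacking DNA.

Her plates tell us that three versions fail to stop this phage. They cannot tell us that interference is gone. Remember that a plaque takes many infection cycles, which probably lets phage outrun a partial defence. A huge effect in the parent therefore promises nothing about detecting feeble variants. She should count plasmid transformants, because each colony depends on establishment in a single cell.

She needs three plasmids on a backbone compatible with whatever the cells already carry. One is empty, one has the protospacer and a functional PAM, and one differs from that target only by a known escape mutation.

Now, the order matters. She induces the Cas proteins and guide first, and only then makes competent cells, so the incoming DNA meets assembled complexes. She does this for each variant, the parent and a no-spacer strain, in at least three independent batches. Separate aliquots are electroporated with about 10 ng of each plasmid and plated with selection for it.

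She converts the counts to colonies per microgram and computes I = log10(empty efficiency / target efficiency) within each batch. That removes competence from the comparison. Subtracting the no-spacer I removes differences between DNA preparations. The parent must show a clear reduction, and the escape plasmid must behave like the empty one in all strains.

How does she read the result? A repeatable, target-specific drop beyond the baseline scatter means activity remains. She reports none detectable only when the confidence interval contains zero and rules out something modest, provisionally threefold, or about 0.5. Anything unclear gets repeated.

I have two cautions. Cas6f processes the guides, so she must supply them independently of processing before blaming interference itself. Also, the case for this assay's greater sensitivity is slim and comes from E. coli type I-E. She should run a known weakened control through both assays in her own organism.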